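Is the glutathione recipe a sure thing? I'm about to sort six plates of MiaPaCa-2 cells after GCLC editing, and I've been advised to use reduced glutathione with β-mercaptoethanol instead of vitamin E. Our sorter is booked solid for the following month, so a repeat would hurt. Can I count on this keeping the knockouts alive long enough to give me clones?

**Best answer:** It's the right default, but it isn't guaranteed, because results differ between labs.

In cultured MiaPaCa-2 GCLC knockouts, the combination largely prevents death and supports colonies, although they grow more slowly than wild type. Without supplements, most cells are dead in three to four days. Roughly half of that death requires caspases, and vitamin E does not prevent it.

Sort 24 hours after transfection into DMEM with 7.5% FBS, 3 mM reduced glutathione freshly dissolved in water, and 100 µM β-mercaptoethanol. Don't drop the last ingredient: glutathione alone supports a few days of growth but hardly any colonies.

Once you have verified clones, give parallel wells the recipe, no supplement or just 10 µM vitamin E, then stain with propidium iodide at 72–96 hours. Use an xCT knockout as the positive control for the vitamin. Should it rescue your GCLC clones too, confirm lipid peroxidation with BODIPY C11 and add ferroptosis protection. The expected result is survival only with the recipe, so fill all six plates with it and keep your booking.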